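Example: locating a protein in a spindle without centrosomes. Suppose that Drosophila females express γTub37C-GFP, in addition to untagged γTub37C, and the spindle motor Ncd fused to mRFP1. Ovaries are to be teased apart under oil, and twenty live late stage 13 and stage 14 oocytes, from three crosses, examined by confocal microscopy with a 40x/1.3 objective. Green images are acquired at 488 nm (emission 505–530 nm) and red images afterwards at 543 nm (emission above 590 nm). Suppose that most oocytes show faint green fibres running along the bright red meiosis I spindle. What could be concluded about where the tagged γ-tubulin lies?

Faint green on top of bright red makes me think first of bleed-through. The 488 nm line does weakly excite mRFP1, but its emission peaks near 607 nm and is negligible at 505–530 nm, and the red image is taken separately. An immature green form of the red protein would matter more with DsRed, since the corresponding mRFP1 species is barely fluorescent. Imaging the green first also avoids any photoconversion by the 543 nm scan. I think an artefact from the marker is unlikely, and oocytes carrying only Ncd-mRFP1 would be an easy confirmation.

Could I just be seeing soluble GFP fusion filling a space that excludes yolk? That would give a smooth, spindle-shaped glow. It wouldn't give fibres that follow microtubule bundles, which this objective can distinguish, and yolk autofluorescence is granular.

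I'd conclude that some tagged γTub37C associates with the meiosis I spindle along its microtubule bundles, despite the absence of centrosomes. The images wouldn't tell me whether it sits on microtubule walls or on minus ends scattered through the bundles, whether it nucleates there, or whether the untagged protein is distributed in exactly the same way.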